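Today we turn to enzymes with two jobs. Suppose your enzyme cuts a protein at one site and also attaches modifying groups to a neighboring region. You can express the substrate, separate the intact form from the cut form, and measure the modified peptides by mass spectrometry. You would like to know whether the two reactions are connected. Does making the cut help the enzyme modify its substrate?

Most of you would make a conservative substitution at the cleavage site and see whether modification falls. But that leaves docking intact, and the enzyme may become stuck on a site it cannot cut. Modification then drops even if cleavage is irrelevant. This probably happens with OGT and HCF-1, although the evidence is thin and trapping in cells is inferred.

So block cleavage by mutating the docking residues, and delete the whole site in a second construct. Keep your substitution for comparison. Verify that none is cut, and compare enzyme binding with the cofactor present, since tighter binding can be invisible without it. Check also that the modified region binds the enzyme alone. If it depends on the same docking site, this design cannot isolate cleavage.

Now take one peptide and divide each form's signal by the total, including unmodified peptide. If docking mutant, deletion, precursor and product match, cleavage matters little. If only the substitution falls, you have an artifact. If docking mutant and deletion both shift, either cleavage or recruitment could be responsible.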